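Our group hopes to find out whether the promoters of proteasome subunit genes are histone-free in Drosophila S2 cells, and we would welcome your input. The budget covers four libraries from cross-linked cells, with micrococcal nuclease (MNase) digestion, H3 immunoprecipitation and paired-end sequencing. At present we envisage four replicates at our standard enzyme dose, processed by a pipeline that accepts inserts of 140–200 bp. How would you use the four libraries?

Many promoters that appear nucleosome-depleted in cross-linked S2 cells yield short, histone-associated DNA when digestion is light. That signal fades with more enzyme and falls below your pipeline's cutoff, so four standard replicates could all agree on a false absence.

I would make duplicate H3 libraries at two doses, tenfold or more apart, with the lower one giving a very light digest. Two doses provide nearly the same relative scores as four, and you can skip spike-ins. Preserve short inserts during cleanup.

Have the pipeline write one track for fragments under 140 bp and another for 140–200 bp, after verifying that 140 bp is just short of your nucleosome peak. Give each its own counts-per-million scaling, because a combined track swamps the short class. View both at your promoters at each dose.

Put the remaining money into depth. Multiply fragment count by 170 and divide by mappable genome length in base pairs, aiming comfortably beyond 240 overall and 1.3 for light-digest short fragments. Wherever those fragments peak within the trough, report the promoter as histone-associated.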